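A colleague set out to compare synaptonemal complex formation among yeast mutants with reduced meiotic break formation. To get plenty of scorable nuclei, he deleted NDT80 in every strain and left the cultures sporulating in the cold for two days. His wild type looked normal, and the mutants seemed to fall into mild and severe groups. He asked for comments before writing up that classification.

Repeat the comparison with NDT80 intact, collecting each strain when a time course shows prophase peaking. Let Red1 staining define the stage, and report what share of at least 100 Red1-positive nuclei contain two or more Zip1 lines. Your mild group may include severe mutants rescued by waiting, since lengthy arrest lets certain alleles synapse in most cells yet scarcely helps others. Neither uniform handling nor a normal wild type protects the classification. Keep the existing slides as evidence of which mutants can synapse when prophase is extended.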